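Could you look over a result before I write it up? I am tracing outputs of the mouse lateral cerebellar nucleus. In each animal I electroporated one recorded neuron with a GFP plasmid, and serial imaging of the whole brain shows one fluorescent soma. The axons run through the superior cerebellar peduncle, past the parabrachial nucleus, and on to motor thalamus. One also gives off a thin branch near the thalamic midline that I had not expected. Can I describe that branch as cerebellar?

Yes, provided you can follow it back to the parent axon. The origin of midline thalamic labeling becomes doubtful when a volume of AAV1-Cre is injected into the cerebellar nuclei. Virus can then reach parabrachial neurons, probably along the peduncle, and their projections get mistaken for cerebellar ones. You delivered plasmid to a single cell and found a single soma. An axon passing the parabrachial nucleus does not hand GFP to the neurons there, so there is no second source.

Go ahead with an ordinary reconstruction. Confirm from anatomical landmarks that the soma lies within the lateral nucleus. Trace the axon section by section, matching cut ends, and examine the unexpected branch point at high magnification. Have a colleague retrace that stretch independently. Then register the arbor to the atlas and mark its boutons, so that you can distinguish a terminal field from a passing fiber.

Report the branch as a collateral of that cerebellar neuron, noting that one example cannot tell you how common it is.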